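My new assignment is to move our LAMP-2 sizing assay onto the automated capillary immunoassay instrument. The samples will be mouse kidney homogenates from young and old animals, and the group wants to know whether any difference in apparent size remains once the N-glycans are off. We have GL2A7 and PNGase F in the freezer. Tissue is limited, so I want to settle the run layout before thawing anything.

Ordinarily I would digest everything and look for a smaller peak, but that could spend the tissue on flat traces. GL2A7 loses its LAMP-2 signal after PNGase F in mouse fibroblast westerns. Findings vary from lab to lab, and mine is a different tissue and instrument, so I should treat that as a reason to check. A missing peak would give me neither a size nor an amount.

I will divide one spare homogenate, heat and incubate both portions alike, and give only one the enzyme. Each gets probed with GL2A7 and with a digestion-tolerant LAMP-1 antibody such as C54H11. I need peaks in the mock and a shifted LAMP-1 peak, or the assay itself needs work. A core-sized LAMP-2 peak clears GL2A7 for use.

Should only digested LAMP-2 go missing, I will try an isoform-matched tail antibody validated on the deglycosylated mouse protein, though it cannot recover protein that has actually been lost. The age series stays frozen until I have an antibody that shows the core.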